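A detector cannot tell which substance supplied its signal. Boiled bacterial spores, for example, release dipicolinic acid, which is estimated by ultraviolet absorbance. Mutants with almost none can still read high because unidentified material absorbs there too. Knowing the target's properties tells you little about the rest of the sample.

**Worked case**

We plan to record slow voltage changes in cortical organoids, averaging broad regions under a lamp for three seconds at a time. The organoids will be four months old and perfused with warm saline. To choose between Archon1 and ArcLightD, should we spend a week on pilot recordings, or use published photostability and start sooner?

Broad regions, like crude extracts, include uninvited contributors. The organoid's own fluorescence corresponds to the unidentified absorber, except that it may also fade, so controls must follow the whole sweep. With Archon1, that fading would resemble hyperpolarization.

Run the pilot, because stability in laser-lit single cells does not predict drift in lamp-lit tissue. In brain slices, limited evidence has Archon1 losing several percent in three seconds, about twice as much as ArcLightD, probably through fading background. For organoids this is only a suspicion. Record unstimulated sweeps with each indicator at the intended illumination, and calculate the unfiltered percentage loss. Then image unlabelled organoids of the same age through both filter sets, which should show how much brightness and drift the tissue contributes.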